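A microbiologist would naturally assume that, once a chelator has cleared background growth, bacteria growing on a transferrin spot must be using their transferrin receptor. Mutants without the receptor can grow there too, however, probably on escaped iron collected by another transporter.

A microscopist may equally assume that cargo leaving the Golgi on time has been sorted properly. Yet when sorting fails, tubules drawn along microtubules can carry it away regardless. Both observers see a task completed and credit the route they had in mind.

**Worked case**

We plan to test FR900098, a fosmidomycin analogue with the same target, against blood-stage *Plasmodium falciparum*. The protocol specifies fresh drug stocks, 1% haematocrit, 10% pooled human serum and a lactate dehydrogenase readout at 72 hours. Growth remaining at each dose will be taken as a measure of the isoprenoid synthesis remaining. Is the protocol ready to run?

The analysis assigns all surviving output to the inhibited pathway. Wherever a detour exists, its contribution will be counted as failed inhibition. Here, prenols taken from serum could do what the escaped iron and the tubules do, sustaining the outcome and making the compound look a poorer inhibitor than it is.

The protocol needs further arms. Fosmidomycin is blunted by the salvageable lipid in only 10% plasma, probably geranylgeraniol, and its IC50 is about three times lower after delipidation. The shared target makes a shift plausible for FR900098 in serum, but it has to be measured.

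Use individual donors, and test each serum whole and delipidated. Remove solvent by dialysis, then supply 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Extend the dilutions downward, with fosmidomycin as a reference. Extraction leaves some salvage, as does lipid-rich albumin, so add a prenol kinase knockout if possible. Its IC50 should barely move between media, whereas an equal shift in both lines would suggest another cause, such as residual solvent.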